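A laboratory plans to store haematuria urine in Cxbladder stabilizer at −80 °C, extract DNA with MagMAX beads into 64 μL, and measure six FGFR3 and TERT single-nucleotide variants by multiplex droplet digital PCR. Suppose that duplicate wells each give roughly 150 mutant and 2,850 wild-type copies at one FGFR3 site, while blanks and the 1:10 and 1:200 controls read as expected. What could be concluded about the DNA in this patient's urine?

The mutant fraction is 150 out of 3,000 copies, or 5%. Clean blanks argue against contamination, and the controls show that the assay works on either side of this value. With about 300 mutant copies across the two wells, counting error gives a 95% interval of roughly 4.5–5.5%.

Could extraction have changed the proportion? The beads would have to favour one allele, but they bind DNA with essentially no regard to sequence, and a single substituted base gives them nothing to select. Very short fragments can be recovered less well, but both alleles must be long enough to span the same amplicon to be counted at all. Losses should therefore lower both counts together and leave their ratio little changed.

The patient's urine contains DNA carrying this FGFR3 variant, at about 5% of the amplifiable copies of that site. This is a clear positive, consistent with a mutant urothelial clone, such as a bladder tumour, shedding DNA into a larger wild-type background.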